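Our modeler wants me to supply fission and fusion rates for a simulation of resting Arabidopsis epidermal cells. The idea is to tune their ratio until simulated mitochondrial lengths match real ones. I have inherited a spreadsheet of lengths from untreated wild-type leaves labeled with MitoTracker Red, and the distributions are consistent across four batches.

The fit will inherit any error in those lengths. MitoTracker Red can shift them upward in every batch alike, which would push my fitted balance toward fusion. I need a target distribution from unstained plants carrying a fluorescent matrix protein, matched for cell layer and lighting. I will collect that, check it against an outer membrane line, and only then tune the ratio. Too little is known about the bias to rescale the spreadsheet, so any interim fit gets labeled as describing stained cells.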